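Silence five related fungal genes, see normal colonisation of a leaf, and you might call the family dispensable. Yet genes that an RNA interference construct suppresses in culture can rebound inside the plant, possibly because they regulate one another. Some may have been working all along.

Now take a mouse heart soon after a heart attack. A fluorescent reporter for activated fibroblasts misses most of them, probably because it trails the protein that it represents. The supposedly negative fraction is contaminated, and comparisons shrink. In both cases, a convenient proxy stands in for coverage that nobody checked where it counted.

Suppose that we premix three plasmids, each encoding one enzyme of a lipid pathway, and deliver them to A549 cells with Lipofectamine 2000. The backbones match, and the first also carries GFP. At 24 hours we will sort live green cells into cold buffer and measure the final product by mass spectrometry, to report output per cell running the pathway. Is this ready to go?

Here too, one observation vouches for things unobserved, and any members that fall short will dilute the effect. GFP is our culture screen, and green cells lacking an enzyme are our contaminated fraction. They add to the cell count without running the pathway, so we will underestimate output. Don't borrow the heart's explanation and simply wait longer, though. Why these cells fall short is unknown.

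What we do know is that lipofection can put thousands of plasmid copies in a cell, yet in this system only about half of expressing cells detectably express all three plasmids. Extra DNA adds toxicity without fixing that. So the plan needs changing. Give each plasmid a distinguishable reporter, and compensate with single-plasmid transfections. Set each threshold on cells given every plasmid except that one, and then collect only live single cells above all three thresholds.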